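Bafilomycin is meant to halt the last step of cellular recycling, so that the backlog reveals turnover. I read that it also raises a signal for starting recycling, probably through reactive oxygen. Fed cells given it therefore make an inflated baseline, against which the starvation response can look small.

Slow calcium indicators are meant to report neuronal firing. Strongly expressed in the mouse dentate gyrus, they make neurons more excitable and can bring on seizures that early and final checks miss. In both cases, the supposed resting state is partly the tool's doing.

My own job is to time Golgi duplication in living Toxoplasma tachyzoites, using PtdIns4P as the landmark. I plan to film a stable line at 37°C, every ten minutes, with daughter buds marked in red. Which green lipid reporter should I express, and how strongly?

My reporter would also be present in every cell, touching the traffic I want undisturbed. Its counterpart to the false baseline is a false landmark. Abundant, tight-binding P4M gathers dense granule cargo into an apical cluster of undersized vesicles, probably by sequestering PtdIns4P, while growth stays normal. The probe then shifts to the Golgi as division begins, which I could misread as the organelle moving or duplicating.

I'll use GOLPH3, which binds weakly, and sort cells by brightness. Before filming, I'll stain for the granule protein GRA3 and keep only the range that resembles probe-free parasites. Then I'll confirm that the labelled stack overlaps the trans-Golgi marker TgSORTLR, and time that structure.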